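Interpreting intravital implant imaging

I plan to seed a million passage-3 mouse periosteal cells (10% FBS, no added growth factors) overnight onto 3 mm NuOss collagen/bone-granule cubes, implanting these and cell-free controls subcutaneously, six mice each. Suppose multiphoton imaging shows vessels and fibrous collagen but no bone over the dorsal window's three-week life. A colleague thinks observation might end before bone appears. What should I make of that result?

I first ask how quickly these materials could make bone. NuOss granules provide a mineral surface but no strong inductive signal, and expansion in serum alone does little to prime periosteal cells and may erode their potency. After overnight seeding, they still have to survive implantation, acquire a blood supply and differentiate on the granules. I would roughly expect convincing bone at six to eight weeks, so the window probably covers half the necessary time or less. Vessels and fibrous matrix are what I would see at three weeks in either a succeeding or a failing implant.

The scaffold also affects the imaging. Its own collagen can contribute second-harmonic signal, while its granules scatter light and restrict my view to perhaps the outer hundred or two hundred micrometres. Early osteoid inside a 3 mm cube could easily be hidden.

I think the colleague is right, and I would read this as early vascularisation with bone formation still undetermined. I would section the implants when imaging ends, and keep additional seeded and cell-free implants without windows for about eight weeks, using histology to distinguish new bone from the granules. To watch ossification itself, I would fit windows later, at around weeks four to five.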